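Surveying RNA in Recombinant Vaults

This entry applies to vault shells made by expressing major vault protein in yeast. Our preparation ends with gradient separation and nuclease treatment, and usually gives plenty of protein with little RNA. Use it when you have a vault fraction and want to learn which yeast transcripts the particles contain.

1. Harvest equal numbers of expressing and empty-vector yeast, preferably on three occasions. Cellular RNA may survive purification without vaults, so sequencing vault fractions alone can overstate their contents.
2. Run parallel gradients and take the control at exactly the vault position, however clear it looks. This is the essential step, because each position has its own background.
3. Dialyze, digest, extract and sequence both alike, noting yields, so handling cannot create a difference.
4. Calculate vault counts per million over control counts per million. Shortlist ratios of eight or more with adjusted p below 0.01, since even dominant rRNA can be background.
5. Confirm by RT-qPCR on equal volumes, because read shares do not measure amounts.
6. Sequence both cultures' total RNA, because induction can mimic selection.
7. Repeat digestion after disrupting both fractions, because enriched RNA is not necessarily enclosed.

Record unenriched transcripts as indistinguishable from background, without ruling out random uptake. Support for this procedure comes from a different particle and host, so remeasure the control whenever the strain or purification changes.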